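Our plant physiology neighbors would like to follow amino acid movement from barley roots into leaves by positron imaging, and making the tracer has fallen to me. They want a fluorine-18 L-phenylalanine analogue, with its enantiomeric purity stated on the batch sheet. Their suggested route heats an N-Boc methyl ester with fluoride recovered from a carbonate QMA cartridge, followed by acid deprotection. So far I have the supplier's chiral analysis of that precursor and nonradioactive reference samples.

I cannot copy the supplier's purity onto the batch sheet, because the heated labeling can scramble the alpha carbon. With Boc and a methyl ester, the roots might receive nearly as much D as L.

My main decision is therefore protection. I will ask for N-trityl and a tert-butyl ester, a combination that can hold its configuration even when hydroxide is the eluent. Changing only the ester to tert-butyl should help substantially, though less completely.

Gentler elution would be a poor substitute. Tosylate carries the resin's basic anions into the reactor and saves very little of a Boc methyl ester's optical purity. Pretreating with bicarbonate makes that eluate more alkaline still, so any tosylate run gets a cartridge rinsed only with water.

I am extrapolating from sparse experience with tyrosine compounds. To check it, I will establish chiral HPLC separation with the racemate and measure both precursor and tracer. The batch sheet will carry the tracer's own enantiomeric excess, calculated from peak areas as 100 × (S − R)/(S + R).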